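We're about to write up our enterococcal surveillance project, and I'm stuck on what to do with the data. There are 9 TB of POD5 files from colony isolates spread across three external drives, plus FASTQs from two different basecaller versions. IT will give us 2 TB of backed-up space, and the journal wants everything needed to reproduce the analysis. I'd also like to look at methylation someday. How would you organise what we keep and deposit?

Deposit reads and assemblies, and archive the POD5s separately, since journals rarely require raw signal.

1. Copy the drives now, with checksums. POD5 is already compressed, so zipping won't help.
2. Basecall everything with one Dorado super accuracy model, adding 6mA, 4mC and 5mC calling if your chemistry supports it. Keep the BAMs, which preserve methylation calls, and rerun the analysis. If the analysis is final, deposit the original FASTQs instead, labelled by version.
3. Submit reads, assemblies and metadata under one ENA or NCBI BioProject, with scripts and software versions on Zenodo.
4. Use the 2 TB for those files, the BAMs and about 100x of POD5 per isolate if it fits, extracted with pod5 filter.
5. Keep two full POD5 copies in separate places, ideally one on institutional tape.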